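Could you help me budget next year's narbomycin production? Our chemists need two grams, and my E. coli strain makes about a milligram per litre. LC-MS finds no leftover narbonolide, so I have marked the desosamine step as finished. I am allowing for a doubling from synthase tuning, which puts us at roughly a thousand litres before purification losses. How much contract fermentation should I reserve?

Hold the booking, because that volume could be ten times too large. Installing sugar genes can suppress polyketide output itself, leaving no narbonolide even when sugar supply needs work. Grow your producer beside a matched strain lacking those genes. Divide its molar narbomycin plus narbonolide by the control's molar narbonolide. If the ratio is far below one, delete whichever of rmlC, wecDE and vioAB are present, since they divert the sugar precursor. Retain rmlA and rmlB. The gain may not transfer between systems, so budget from the rebuilt strain's measured titre.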